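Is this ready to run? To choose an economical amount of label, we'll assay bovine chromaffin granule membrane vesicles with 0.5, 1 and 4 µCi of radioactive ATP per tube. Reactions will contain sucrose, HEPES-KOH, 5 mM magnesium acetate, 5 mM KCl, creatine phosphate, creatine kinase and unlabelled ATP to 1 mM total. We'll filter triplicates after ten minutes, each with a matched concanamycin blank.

More label means more background counts, but your matched blanks account for that. The plan also resembles an ATP series in unchanging salt, where a supporting ingredient can quietly restrain some reactions more than others. Because these vesicles' chloride optimum rises with ATP, lowering ATP at fixed chloride can inhibit uptake even with ample membrane potential.

That requires the ATP concentration to change, however, and yours is 1 mM in every tube. Only the labelled fraction differs. Your 5 mM chloride suits that concentration, and you add none of the inhibitors sulfate, inorganic phosphate or phosphoenolpyruvate. Run it as written, and choose the smallest amount of label that gives adequately precise counts above its blank.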